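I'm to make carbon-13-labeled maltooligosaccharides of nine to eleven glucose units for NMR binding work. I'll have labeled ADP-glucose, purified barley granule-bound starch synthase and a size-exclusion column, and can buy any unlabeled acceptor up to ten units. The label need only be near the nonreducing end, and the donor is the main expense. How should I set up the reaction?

It's tempting to take a cheap primer and supply enough donor to move the average length onto my target. That gives a predictable, bell-shaped spread only if chains grow independently and equally fast at every size. If those that get ahead become better substrates, they take more than their share while the rest lag.

A short primer would have to cross exactly such a divide. This enzyme looks distributive at first and accumulates seven-unit chains (DP7), but at DP8 it works about three times faster and seems to add several units per visit. Why is unknown. I'd get plenty of undersized material and a thin tail toward DP20, with much of my label outside the wanted fractions.

So I can't calculate yields from DP7 or anything shorter as though its products behaved the same. I'll pilot DP8 beside maltotriose with unlabeled donor, using 5 mM acceptor, 7.5 mM ADP-glucose and 1 mg/mL enzyme. DP8 needs frequent early samples, since it finishes within about an hour. Comparing both with a distributive model based on measured subsaturating rates should show how much overshoot comes from speed, which an early quench can limit, and how much from processivity, which it can't. I expect to scale up DP8 at low conversion, stopping where the largest share of supplied glucose lands in DP9 to DP11 once I've reduced the donor to match.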